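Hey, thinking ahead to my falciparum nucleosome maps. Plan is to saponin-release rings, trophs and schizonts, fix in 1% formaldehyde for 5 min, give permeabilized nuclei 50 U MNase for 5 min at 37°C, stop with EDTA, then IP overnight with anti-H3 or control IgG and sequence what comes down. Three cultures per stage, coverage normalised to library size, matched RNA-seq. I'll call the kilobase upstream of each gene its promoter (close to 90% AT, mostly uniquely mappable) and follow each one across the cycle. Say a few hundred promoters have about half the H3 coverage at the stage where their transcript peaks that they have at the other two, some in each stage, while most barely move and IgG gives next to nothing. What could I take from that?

At 90% AT, my first thought is MNase's preference for AT-rich DNA, which would matter if you were comparing promoters with coding regions. But you're comparing each promoter with itself, and its sequence is the same at every stage. To produce your pattern, digestion would have to differ between stages, and an overdigested stage should lose coverage across AT-rich promoters generally. You have most promoters holding steady, with separate sets dipping in each stage, just when their own transcripts peak. Sequence preference doesn't explain that, and neither does library scaling. The empty IgG also argues against nonspecific pulldown.

With the three cultures agreeing, you can take it that these promoters have about half the relative nucleosome occupancy when their genes are most expressed. Averaged over a kilobase, that could mean a few nucleosomes lost in most parasites or more lost in a subset, and the timing doesn't say whether opening causes transcription or follows it. You'd have good evidence of stage-specific promoter nucleosome depletion accompanying expression at a few hundred genes.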